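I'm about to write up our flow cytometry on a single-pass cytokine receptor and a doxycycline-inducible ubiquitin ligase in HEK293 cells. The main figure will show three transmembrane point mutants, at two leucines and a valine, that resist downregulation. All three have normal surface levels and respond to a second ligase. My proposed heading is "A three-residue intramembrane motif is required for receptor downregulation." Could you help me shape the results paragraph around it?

A resistant mutant shows that one particular altered helix escapes the ligase, which is different from showing that the original residue is needed. In single-pass proteins, even well-expressed, ligase-specific mutants can resist while a wholly replaced segment stays susceptible. Your heading therefore depends on one more experiment.

First, exchange the whole transmembrane segment for an equal number of valines, preserving both flanks. Extend your point scan to about five residues outside the membrane and three inside, since recognition can depend on those too. For a resistant control, delete the ubiquitin-accepting tail while retaining the anchor.

Next, run wild type, the replacement and one resistant leucine mutant alongside that control, with and without two days of 500 ng/ml doxycycline. From the surface staining, calculate susceptibility as 1 − (log P − log B)/(log M − log B). P is the geometric mean fluorescence with ligase, M is that without ligase, and B is that of untransduced cells.

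Then let the replacement determine the paragraph. If it remains susceptible, write that the leucine substitutions impair downregulation although neither leucine is required. Avoid saying that the segment plays no part, as a loose contact could survive replacement.

If it reaches the surface but resists, confirm that your second ligase still acts on it, and add the candidate residues back. Take small rescues seriously, because one important residue may return only about a sixth of normal downregulation. If it barely reaches the surface, change scaffold before interpreting anything.

Treat the valine hit separately. Polyvaline leaves that position as it was, so it could still be a real contact. Polyleucine is the first thing to try there, though it has yet to be validated for this purpose.

If you must submit without a replacement, drop the required motif and use the heading "Three transmembrane substitutions impair receptor downregulation."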